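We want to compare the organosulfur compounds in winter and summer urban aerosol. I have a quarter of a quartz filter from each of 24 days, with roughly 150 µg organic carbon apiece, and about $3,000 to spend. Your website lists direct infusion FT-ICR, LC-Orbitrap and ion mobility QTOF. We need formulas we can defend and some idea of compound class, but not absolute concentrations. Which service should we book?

Book the LC-Orbitrap, in negative ESI with data-dependent MS/MS. It gives you formulas plus fragment evidence for class, and separates most analytes from the inorganic sulfate that suppresses ionization. Your 150 µg of carbon per sample should be ample.

1. Request a quote for 24 samples, three field blanks and repeat injections of a pooled sample, including processing. You have about $100 per run. If that falls short, combine days into four composites per season.

2. Try one filter first. Extract twice with about 3 mL of methanol, filter through PTFE, evaporate gently under nitrogen and redissolve in 200 µL of mostly aqueous solvent. Match carbon concentrations across samples.

3. Ask for reversed-phase separation, resolution of at least 100,000, errors within 2 to 3 ppm, 34S confirmation and randomized run order.

4. Assign classes from fragments. An ion at m/z 96.960 supports an organosulfate, and an additional 61.988 or nitric acid loss suggests a nitrooxy organosulfate. Seeing 79.957 or 80.965 without 96.960 points toward a sulfonate.

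FT-ICR is better if you want the widest formula inventory, so spend any remainder on one composite per season. Ion mobility is mainly worthwhile if isomers are your question.

If summer isoprene products matter, ask about HILIC before extracting, since they barely retain on reversed phase and HILIC needs an acetonitrile-rich sample.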